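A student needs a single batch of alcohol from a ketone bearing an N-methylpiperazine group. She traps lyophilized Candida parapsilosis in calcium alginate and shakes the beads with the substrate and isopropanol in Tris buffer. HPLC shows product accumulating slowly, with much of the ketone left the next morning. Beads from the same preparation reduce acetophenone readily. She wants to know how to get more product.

Question 1. Why might the customary calcium gel be a poor choice here?

The gelling ion affects catalysis, and calcium can leave sluggish ketones substantially less converted than zinc does.

Question 2. What should she try?

She should cure matched beads for 12 hours in 2% w/v zinc chloride or calcium chloride, wash them, and compare conversion through 24 hours, since the evidence is limited. She should also confirm enantiomeric excess.

Question 3. Do zinc's toxicity or her substrate's amines rule it out?

No. Fresh zinc beads can outperform calcium despite the long cure and the amines. Their drawback appears on repeated reuse, which she does not need.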